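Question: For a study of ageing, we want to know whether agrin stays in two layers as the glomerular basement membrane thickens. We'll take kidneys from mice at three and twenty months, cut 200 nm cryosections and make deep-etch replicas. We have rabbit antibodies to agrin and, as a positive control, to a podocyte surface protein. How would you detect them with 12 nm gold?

Best answer: Notice that your control sits in the open while your target is embedded. An exposed control shows that reagents work, yet enclosed material can still go undetected because they never meet it. People assaying peptides from leaky bacteria encounter this: added free peptide measures normally while nearly all the real product is missed, probably because membrane vesicles shield it from extraction.

Your surface protein could offer the same false comfort. It may label well with a gold secondary while agrin barely labels, probably because the conjugate enters cross-linked matrix poorly. You could then mistake a thin scatter of particles for loss of layering. Good fluorescence doesn't exclude this.

Put an unconjugated bridging antibody between primary and gold. Block in 2% IgG-free BSA, avoiding goat serum, and leave the primary on overnight at 4°C. Wash, then try goat anti-rabbit IgG for two to three hours at your fluorescent secondary's concentration. Wash again and apply gold anti-goat, about 1:15, for two hours. Include no-primary and no-bridge sections at both ages. The bridge adds up to roughly 10–15 nm, which is acceptable for layers about 135 nm apart.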